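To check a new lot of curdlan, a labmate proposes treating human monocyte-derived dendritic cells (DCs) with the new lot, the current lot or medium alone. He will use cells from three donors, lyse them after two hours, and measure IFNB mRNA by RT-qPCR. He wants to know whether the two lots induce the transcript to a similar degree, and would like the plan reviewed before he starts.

Two hours is the right choice. Brief curdlan stimulation becomes misleading when the DCs are then given naive T cells and the resulting phenotype is treated as characteristic of the stimulus. In that assay, 3 h priming provides too little active TGF-β and most IL-17+ cells co-produce IFN-γ, whereas only about a fifth do after 48 h priming.

His experiment ends with lysis of the DCs, and his conclusion concerns one of their early transcripts. IFNB mRNA peaks at around 2 h, so he will be sampling when the signal is strongest. Waiting 48 h would miss that peak. With no T cell phenotype being inferred, TGF-β supplementation and receptor blockade would contribute nothing to the comparison.

He can follow the ordinary procedure.

1. Plate equal numbers of DCs from each donor for the three treatments, so that the lots are compared within donors.
2. Prepare both lots in the same way and at the same concentration. Mix the suspensions just before dosing, because curdlan particles settle.
3. Lyse each well 2 h after its own addition.
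4. Extract RNA and treat it with DNase. Include controls without reverse transcriptase, since the gene has no introns and genomic DNA can amplify.
5. Measure IFNB and a stable reference transcript, and subtract the reference Ct from the IFNB Ct to obtain ΔCt. Use the medium wells to confirm induction.
6. For each donor, subtract the current lot's ΔCt from the new lot's to obtain ΔΔCt. With efficiencies near 100%, the ratio of new to current is 2^(−ΔΔCt), so a ΔΔCt of 1 would mean half as much transcript.

The plan is approved as written. He should harvest at two hours and report the ratios as relative IFNB induction at that time.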